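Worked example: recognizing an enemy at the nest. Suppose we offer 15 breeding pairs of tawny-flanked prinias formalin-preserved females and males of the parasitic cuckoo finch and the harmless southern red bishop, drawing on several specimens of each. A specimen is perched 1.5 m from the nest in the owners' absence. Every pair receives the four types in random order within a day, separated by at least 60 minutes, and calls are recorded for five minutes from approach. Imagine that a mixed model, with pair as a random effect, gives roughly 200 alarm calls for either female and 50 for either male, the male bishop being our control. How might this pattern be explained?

An alarm count measures how threatening a still, silent specimen seems to the nest owners. It need not reflect what species the bird really is. Here the harmless female bishop draws about four times the control response, as does the parasitic female, while the male cuckoo finch draws no more than the control. The two females are similarly brown and streaked, whereas the breeding males are conspicuously yellow or red and black.

Earlier presentations could leave a pair agitated or habituated, and an hour may not erase this. Random ordering, however, spreads those effects across all four types. Producing a gap of 150 calls would require both a strong sequence effect and females falling mostly in the same positions, which is unlikely across 15 pairs. Carryover would more probably add noise or narrow the gap, and adding presentation order to the model would check it.

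Preservation could also matter, through odour, fading or an odd posture. But all four types share the treatment, and several specimens represent each. An artefact would have to single out the females of both species. If the prinias were merely reacting to a strange object near the nest, all four counts should be similar. If they recognized the parasite precisely, only the female cuckoo finch should stand out.

The likeliest explanation is therefore that prinias treat the appearance of a female cuckoo finch as a threat and extend that response to the similar female bishop. Only female parasites lay in the nest, so the weaker response to males makes sense, and mobbing a harmless lookalike probably costs less than overlooking a parasite. This fits aggressive mimicry of bishops by female cuckoo finches, countered by generalized host defence, although the counts alone do not establish how the resemblance evolved or that prinias cannot perceive any difference.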